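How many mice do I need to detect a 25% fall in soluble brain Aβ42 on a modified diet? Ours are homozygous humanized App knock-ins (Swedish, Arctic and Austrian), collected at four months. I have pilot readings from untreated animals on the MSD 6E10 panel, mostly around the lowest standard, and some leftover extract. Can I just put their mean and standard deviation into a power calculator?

Readings near an assay's floor contain substantial measurement noise, and where that floor lies in brain extract cannot be predicted from antibody epitopes. Your calculation could therefore demand extra mice merely to compensate for the kit.

Try the 4G8 panel first. It is easily dismissed because Arctic falls in its binding site, but it has been described as more sensitive than 6E10 in young homozygotes like yours. No comparative figures back that description, so verify it. Pool some leftovers and run them neat and serially diluted on both panels. Adopt whichever keeps Aβ42 quantifiable at the higher dilution, provided linearity and spike recovery hold. Then remeasure the individual pilot animals with it, confirming that values 25% lower would remain in range.

For 80% power at a two-sided 5% level, mice per group are roughly 16 × (CV/0.25)², where CV is the new standard deviation divided by the new mean. A constant shortfall in detecting Arctic peptide changes neither CV nor percentage reduction within homozygotes, though it would bias the concentrations you quote.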